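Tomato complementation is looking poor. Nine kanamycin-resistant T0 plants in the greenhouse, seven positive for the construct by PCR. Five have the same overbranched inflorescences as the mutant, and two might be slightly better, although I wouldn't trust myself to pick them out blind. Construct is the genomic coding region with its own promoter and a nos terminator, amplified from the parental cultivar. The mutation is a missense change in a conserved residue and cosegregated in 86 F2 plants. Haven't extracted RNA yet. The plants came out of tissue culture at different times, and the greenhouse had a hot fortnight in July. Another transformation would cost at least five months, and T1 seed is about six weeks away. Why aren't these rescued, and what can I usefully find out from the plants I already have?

My best bet is that the construct isn't expressed properly, although you can't call rescue a failure from heat-stressed T0s. In order, I'd consider these causes:

- Expression is weak or misplaced. Insertions can be silenced or truncated, and meristem genes often need distant or downstream enhancers. The fix is longer native flanks at both ends.
- The real mutation is in a linked gene. Your 86 F2s leave a few centimorgans, so sequence a mutant pool and the parent for other candidates.
- Heat and tissue culture are masking rescue. Count branches blind on new trusses.
- The missense protein interferes with the normal one. Extra branching in F2 heterozygotes would fit, and homozygous transgenes may rescue better.

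Start with RNA from the youngest inflorescence meristems on side shoots, including mutant and parent. Treat with DNase, include a no-RT control, and Sanger sequence the RT-PCR product across the mutation. The wild-type peak reports the transgene, with the mutant peak as an internal standard. Little wild-type transcript implicates the construct, while plenty makes genome sequencing the priority.

Keep cuttings and collect seed from all seven. Sow about 24 T1s from each of the best three or four expressors without kanamycin, genotype them, and score blind against their transgene-free siblings.

Hold off transforming until you have the RNA result. If you do repeat it, make CRISPR alleles in the parent alongside.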